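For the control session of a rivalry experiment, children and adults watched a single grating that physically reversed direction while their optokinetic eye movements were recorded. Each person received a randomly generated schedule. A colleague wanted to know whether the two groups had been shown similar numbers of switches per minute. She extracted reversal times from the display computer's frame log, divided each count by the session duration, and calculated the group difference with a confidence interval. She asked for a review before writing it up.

Her calculation is appropriate as it stands. A reviewer seeing switch rates alongside nystagmus recordings should ask what did the counting. When an algorithm infers switches from the eyes, it may add false events at a steady rate and miss a share of real ones. Low rates then come out too high, high rates come out too low, and two groups can look more alike than they are. That would be a particular concern for a claim that the groups were well matched.

Here the counts came from the frame log, which records the reversals actually displayed. A blink cannot add an entry, and weak eye following cannot remove one. These are already the true stimulus rates, so adjusting them for a detector's errors would introduce bias.

She should report both means and the interval for their difference, and judge similarity by whether that interval excludes a mismatch large enough to matter. The methods need only say that the rates refer to physical reversals taken from the display log.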